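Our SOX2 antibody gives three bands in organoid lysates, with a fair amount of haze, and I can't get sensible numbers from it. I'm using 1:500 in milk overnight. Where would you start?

I'd start by diluting the primary to 1:2,000, since too much antibody is the likeliest cause of both haze and extra bands. Run replicate strips with 15 to 20 µg of lysate and compare 1:1,000, 1:2,000 and 1:4,000 overnight at 4°C, plus one without primary. Block for an hour in fresh 5% milk, use HRP secondary at about 1:10,000, and wash four times for five to ten minutes in TBS with 0.1% Tween after each antibody.

Include a positive control, such as iPSC or NTERA-2 lysate, and a negative, ideally a knockout or otherwise fibroblasts. SOX2 usually runs at about 35 to 40 kDa. The band to measure should match the positive and be absent from the negative. Don't choose it simply because it survives dilution.

If you grow the organoids in Matrigel or BME, carryover is the next suspect. It adds background and inflates the protein assay, so you load uneven amounts of cellular protein. Remove it with cold recovery solution for 30 to 60 minutes and wash two or three times in cold PBS. Bands near 50 and 25 kDa on the strip without primary suggest mouse IgG from the matrix, particularly with an anti-mouse secondary. A matrix-only lane will confirm it.

Smaller bands that vary between preparations suggest degradation, so lyse fresh material in cold RIPA with protease inhibitors. Sonicate too, because SOX2 can otherwise be lost with the chromatin pellet. A higher band could be modified SOX2, but I'd leave it out unless it disappears on knockdown.

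Once the band is clear, check linearity from 5 to 40 µg, subtract local background and normalize to total protein. Well-separated extra bands needn't prevent quantification. If more than one proves to be SOX2, measure each separately, since the strongest band or the sum can hide a change in another. That may not apply to SOX2, so check whether they move together across your conditions. If two rounds don't clean up the blot, switch to a knockout-validated monoclonal, and try a nuclear extract if the signal is weak. Immunostaining a few organoids will also tell you whether a change reflects more SOX2 per cell or more positive cells.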